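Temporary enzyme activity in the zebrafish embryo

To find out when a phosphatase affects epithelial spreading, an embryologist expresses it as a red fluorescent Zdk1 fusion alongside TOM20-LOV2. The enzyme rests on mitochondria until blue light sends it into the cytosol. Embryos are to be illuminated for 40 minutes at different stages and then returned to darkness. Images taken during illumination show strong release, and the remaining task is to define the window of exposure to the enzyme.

The lamp sets the start of the window, but its end must be measured. Although LOV2 regains its dark conformation quickly, clearing the cytosol also takes mobile cargo and accessible binding sites. Unmodified TOM20-LOV2 is liable to clump, so an intended pulse can become a lasting increase.

Run the entire 40-minute exposure in a few embryos and follow individual cells for at least half an hour afterward. Correct for bleaching, then calculate the recovered fraction as (lit − final)/(lit − baseline), using cytosol away from nuclei and dense mitochondria. Verify that the mitochondrial pattern reappears, and inspect it for clumps. An embryo-wide average would conceal cells that never switch off.

If recovery is complete, the construct can stay. If it is not, separate TOM20 from LOV2 with moxBFP bracketed by coiled-coil linkers, and image that tag last because its excitation triggers release. Provisionally allow for half the cells failing even with this anchor. Attribute stage-specific effects only where recapture is verified, and report the exclusions. These expectations derive from GEF-H1 in cultured human cells, and embryos may differ.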